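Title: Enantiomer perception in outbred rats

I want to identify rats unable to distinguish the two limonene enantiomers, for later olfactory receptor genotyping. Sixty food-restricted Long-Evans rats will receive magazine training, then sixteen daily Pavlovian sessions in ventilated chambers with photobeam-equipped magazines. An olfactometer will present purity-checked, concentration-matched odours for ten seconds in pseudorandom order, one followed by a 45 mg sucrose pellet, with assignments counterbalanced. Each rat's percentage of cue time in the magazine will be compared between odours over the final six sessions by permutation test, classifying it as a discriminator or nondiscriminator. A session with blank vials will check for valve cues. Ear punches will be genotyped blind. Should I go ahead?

The rats you care about will be defined by a negative result, so consider how else a rat could produce one. Rats generally can distinguish limonene enantiomers, and several receptors probably contribute, so true inability should be uncommon. As a rough guess, it might affect a few of your sixty at most, whereas ten or more could show weak magazine responding for other reasons.

The pellet arrives whatever the rat does, and reaching the magazine takes only a second or two of a ten-second cue. Nothing requires it to wait there. Outbred rats differ considerably in whether they approach the food site or investigate the cue. A rat that spends eight seconds sniffing the inlet on rewarded trials could discriminate perfectly yet have similar magazine times for both odours. A diffuse odour invites less of this than a lever does, but the inlet is still a source. Rats that check the magazine for any odour also lose nothing. These tendencies can be stable and heritable, so more sessions and blind genotyping would not remove them.

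Odour carryover is another possibility. A chamber of roughly 20 litres would clear slowly on olfactometer flow alone, but yours are ventilated, so ordinary intervals of a minute or more should suffice. Satiety is unlikely, since even thirty pellets total only 1.35 g. Your purity checks, concentration matching and blank session reasonably cover false discrimination, but none explains a failure to respond.

I would go ahead with one change: classify rats using a two-port choice task in which reward depends on identifying the odour, training first on an easy, unrelated pair. Only rats that master that pair yet stay at chance on limonene should count as nondiscriminators. I am fairly confident that magazine time alone risks selecting more rats for response style than for perception.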